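Toluidine Blue is supposed to reveal pectin in plant cell walls. I read that gently isolated leaf hairs stay pale after a few minutes in it, though they colour within an hour. The pectin is there all along, and the undamaged walls probably just admit dye slowly.

Formic acid has a similar difficulty with curli, a bacterial fibre that must be broken into subunits for detection. One treatment usually does for cultures, but gut samples can still look negative, possibly because debris shelters the fibres. In both cases, apparent absence may really be poor access.

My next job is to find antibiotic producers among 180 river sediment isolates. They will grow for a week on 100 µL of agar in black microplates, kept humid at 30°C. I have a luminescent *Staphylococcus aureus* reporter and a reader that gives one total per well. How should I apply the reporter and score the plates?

I too need a chemical to reach its target, and whatever slows it will make it look ineffective. If I set the reporter in an agar overlay, the gel becomes my leaf wall or gut debris, with the antibiotic as the dye or acid. Cells over a producer can die while a ring at the edge keeps shining, probably because hydrophobic compounds move badly through agar. Uninhibited wells give at least 1,000 times background, so even 1% of that would cost me a hit.

Those methods rely on longer or repeated treatment because the obstacle comes with the sample. Mine is optional, so I'll add the reporter in broth. I'll dilute a 5 × 10^7 CFU/mL suspension 1:100 in nutrient broth, dispense 100 µL per well, and read at 24 and 48 hours. Since nonproducers can dim it by competing, I'll call hits only at background, no higher than the blank mean plus four standard deviations.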